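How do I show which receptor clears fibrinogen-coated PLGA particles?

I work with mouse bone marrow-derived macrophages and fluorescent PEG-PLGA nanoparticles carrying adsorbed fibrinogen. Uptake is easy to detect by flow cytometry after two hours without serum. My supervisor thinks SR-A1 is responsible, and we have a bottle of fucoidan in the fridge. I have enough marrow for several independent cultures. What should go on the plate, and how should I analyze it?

Best answer: Most people add fucoidan to the coated particles' wells and treat the lost signal as the receptor's contribution, which assumes fucoidan does nothing else. Yet at saturation it boosts uptake of uncoated PEG polymersomes by serum-free RAW 264.7 cells. A boost like that can offset blockade and make an active receptor look irrelevant. Whether it happens with primary macrophages and PLGA is uncertain, so let your plate tell you.

The essential addition is particles without fibrinogen. Run them beside the coated ones, both with and without fucoidan, for every surface you use. Rinse the cells and keep serum out so those particles remain uncoated. Add cells-only wells for each treatment.

Try several fucoidan concentrations on both particle types, extending to saturation. A 30-minute pretreatment at 2.5 mg/mL is a useful reference point. Weak doses may miss inhibition entirely.

For each marrow culture, work out:

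R = (fucoidan median − its cells-only median) / (vehicle median − its cells-only median).

Then test whether coating and fucoidan interact, using log fluorescence. Dividing coated R by uncoated R gives a handy summary, though it presumes an equal boost and isn't a validated estimate of receptor-mediated uptake.

Suppose uncoated R exceeds 1. A coated R below 1 then points to recognition of the protein. A coated R near 1 could mean blockade and stimulation are canceling. If both are similarly elevated, you have no evidence of recognition. Should uncoated R stay near 1, the ordinary reading becomes more defensible.

Finally, verify that your dose preserves viability and surface SR-A1. Examine the adsorbed fibrinogen's folding by circular dichroism, and measure zeta potential, since covering a negative surface can itself increase uptake. You will need a blocking antibody or knockdown to pin the effect on SR-A1.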